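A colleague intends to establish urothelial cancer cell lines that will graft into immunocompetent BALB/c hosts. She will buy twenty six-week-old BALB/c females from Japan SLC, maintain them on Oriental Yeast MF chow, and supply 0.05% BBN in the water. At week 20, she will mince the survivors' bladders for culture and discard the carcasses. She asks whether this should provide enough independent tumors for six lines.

Take both renal pelves and both ureters, end to end, along with every bladder. In these donors, more than 80% of evaluable animals can be expected to have upper tract cancer, typically invasive and often on just one side. Under 20% will have bladder cancer. As written, the plan throws most of the tumors away.

I would revise it in this order.

First, settle what the lines should represent. These females are good donors for upper tract lines. Bladder lines are better made from C57BL/6J males, with hosts changed to match.

Second, write MF chow into the protocol and allow no substitutions. Starting purified AIN-93G without added alanine a week ahead of BBN leaves almost no upper tract cancer at week 17, while bladder cancer appears in close to half. The ingredient responsible hasn't been identified.

Third, try a few mice before ordering the rest, since the pattern may not carry over to her facility. Chart their weights and drinking. Severe wasting with normal water intake is expected and probably reflects the cancer, although obstruction without malignancy or toxicity could kill some animals. She should budget for unexpected deaths in as many as a third.

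Fourth, harvest when a mouse declines or at week 17, because waiting until week 20 risks losing donors. Section all five sites, and split each tumor between histology and culture so that every line has a confirmed origin. Mice found dead still need histology. If some are unreadable, state incidence twice, once treating them as negative and once as positive.

Should the pilot mice remain well with clear upper tracts, she should recheck feed, supplier and BBN consumption. Should they sicken with clear upper tracts, she needs another explanation. If they sicken with invasive pelvic or ureteral cancer, she should order the full cohort and bank the cultures as upper tract lines.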